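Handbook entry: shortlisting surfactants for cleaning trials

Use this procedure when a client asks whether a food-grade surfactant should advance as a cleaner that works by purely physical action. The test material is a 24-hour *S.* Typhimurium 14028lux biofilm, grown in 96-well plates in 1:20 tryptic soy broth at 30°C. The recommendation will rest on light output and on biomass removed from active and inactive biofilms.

Crystal violet stains whatever stays attached, whether the rest was washed off or left through cellular activity. Only wells with metabolism suppressed, judged by their light, separate these routes. Preservative-strength sodium azide (0.02–0.2%) leaves this biofilm active and can make biological dispersal look physical.

1. Establish the arrest first, because the recommendation depends on it. Read 0.5–10% azide and plain medium every 15 minutes, and choose the smallest fully silencing exposure. Expect about 6% (w/v) for 2 hours, which does not itself reduce biomass.
2. Apply surfactant or vehicle with azide retained, to maintain arrest, and with azide removed, to test reversibility. Stain at 2 and 4 hours.
3. Include 80 µM JG-1 as a check, since 6% azide reversibly blocks it. Weaker doses are unproven and must also pass this check.
4. Carry equimolar NaCl (5.4% for 6%) through both readouts, because salt might account for part of the effect. Count viable cells to check survival.
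5. Segregate azide waste from acids and drains, because it is highly toxic.
6. If salt imitates azide, retest using a low-salt arrest. Otherwise, advance the surfactant as physically acting when removal persists in silenced wells.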